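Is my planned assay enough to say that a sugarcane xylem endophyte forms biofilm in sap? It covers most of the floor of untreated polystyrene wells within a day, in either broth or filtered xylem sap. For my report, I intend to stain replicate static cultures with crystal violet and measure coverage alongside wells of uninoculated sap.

Stained coverage depends on the surface as well as the bacterium and its medium. That matters when a xylem organism forms thick biofilm in broth but little in sap on bare labware. You would then try glass coated with carboxymethyl cellulose–dopamine before declaring a negative.

Yours already covers untreated wells in sap, so there is no negative to explain and no reason to coat. Stain as planned, measure at least ten fields per condition, subtract your uninoculated blanks, and report the result as biofilm formation in sap on polystyrene.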